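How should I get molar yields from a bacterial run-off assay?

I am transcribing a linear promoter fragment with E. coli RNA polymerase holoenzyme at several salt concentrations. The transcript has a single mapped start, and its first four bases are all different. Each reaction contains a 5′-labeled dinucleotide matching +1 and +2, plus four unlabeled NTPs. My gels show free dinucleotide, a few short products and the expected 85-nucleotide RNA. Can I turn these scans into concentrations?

Yes, and you can keep your dinucleotide. Such primers become troublesome when a repeat at the start site lets them pair in more than one register. At the human mitochondrial light-strand promoter, whose transcript opens with three identical bases, the dinucleotide slips or makes a dead-end product, and the phosphorylated +1 to +3 trimer is the right choice. Your first four bases all differ, so there is no neighboring register for your primer to slide into.

Quantify in the ordinary way. Subtract background, divide the counts in the 85-nucleotide band by those in the entire lane, and multiply by the total dinucleotide concentration. Include free primer and short products in the denominator, and use an exposure that does not saturate the primer band. A few short RNAs are normal, because this enzyme releases abortive transcripts during initiation.

Compare salt conditions while product is still accumulating linearly and primer remains in excess. Report the values as primed run-off RNA, since chains started with an unlabeled NTP are invisible.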